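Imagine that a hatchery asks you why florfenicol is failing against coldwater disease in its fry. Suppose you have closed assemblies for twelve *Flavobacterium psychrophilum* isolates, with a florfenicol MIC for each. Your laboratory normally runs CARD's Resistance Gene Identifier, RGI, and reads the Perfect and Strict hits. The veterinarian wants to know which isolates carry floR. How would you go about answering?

Test your settings on a genome whose answer you already know. Download a public assembly carrying this species' 413-amino-acid floR variant and run it three ways: with your normal settings, with `rgi main --include_loose`, and through ResFinder. If only the second and third find floR, your normal settings are hiding it.

Here is why. RGI gives each gene a bitscore cutoff, and for floR that is 750. This variant is full length and about 99% identical to the reference protein, yet in the online RGI of 2023 and 2024 it scores about 1% too low. That makes it Loose. Unless close matches are nudged up to Strict, you will see nothing.

If your control fails, rescreen all twelve with Loose hits included. Be ready for clutter, around a hundred other Loose hits per genome, at less than 70% identity. The label means only "below the cutoff", so you must do the sorting. You could begin by requiring at least 80% protein identity and 80 to 120% of the reference length. Look at each remaining alignment and make sure it runs along most of the reference. Then put its bitscore beside the cutoff to see how close it came.

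Next, give the same assemblies to ResFinder. Keep the imperfect matches, because that is where this variant turns up.

Now bring in your MICs. Two programs agreeing supports the presence of a sequence, but cannot tell you that the protein works. This variant probably causes the high-level resistance seen in its carriers. Mildly reduced susceptibility also occurs with no floR detectable by either tool, so don't force a distant hit to explain a small rise.

What do you send the veterinarian? If your normal settings recovered the control, use their calls for this variant. Otherwise, report "not detected" only for isolates that are negative after both the Loose review and ResFinder.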